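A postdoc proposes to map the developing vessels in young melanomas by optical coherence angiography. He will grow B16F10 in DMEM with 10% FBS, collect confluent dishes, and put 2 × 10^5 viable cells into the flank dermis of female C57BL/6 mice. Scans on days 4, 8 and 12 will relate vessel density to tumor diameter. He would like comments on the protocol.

Collecting confluent dishes is the step to change. Such cultures pellet black, which looks normal for melanoma, yet in one or more B16F10 stocks used this way, black cells yield smaller day 12 tumors than pale cells. He risks mapping vessels in undersized tumors. He should plate more dishes, harvest before they exceed 80% confluence, and inject gray to white cells with at least 95% viability. If a pellet comes out black, he should reschedule the scans and start with a fresh vial, even when the viability is excellent.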